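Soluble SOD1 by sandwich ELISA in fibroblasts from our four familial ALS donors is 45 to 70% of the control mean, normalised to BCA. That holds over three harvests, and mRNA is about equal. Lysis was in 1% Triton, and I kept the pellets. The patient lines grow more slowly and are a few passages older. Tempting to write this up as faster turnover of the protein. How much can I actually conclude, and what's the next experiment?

You can conclude that there is less Triton-soluble, ELISA-detectable SOD1 despite similar mRNA. Faster turnover is plausible for SOD1 mutants, but poorer antibody recognition, insolubility or culture age could give the same result.

Next, blot matched proportions of soluble fraction and pellet, sonicated in 2% SDS, alongside whole-cell lysate. Use reducing conditions and an antibody whose epitope avoids any donor mutations. Normal soluble SOD1 suggests ELISA bias, a shift into the pellet indicates insolubility, and a lower total means genuinely less protein.

If the total is lower, confirm it at matched passage and confluence, then measure synthesis and degradation by SILAC over several days, correcting for cell division. SOD1 is generally too long-lived for a clean cycloheximide chase.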